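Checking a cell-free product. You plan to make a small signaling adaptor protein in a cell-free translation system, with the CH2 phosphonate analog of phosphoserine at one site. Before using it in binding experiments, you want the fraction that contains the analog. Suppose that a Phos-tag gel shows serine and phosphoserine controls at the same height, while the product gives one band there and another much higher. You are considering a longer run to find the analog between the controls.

Likely cause: The high band may already be your product. Superfolder GFP with this analog at position 150, made in E. coli or HEK293 cells, runs far above its serine and phosphoserine forms on 8% Wako Phos-tag gels, even while those two are superimposed. Overlapping controls therefore need not mean that the run was too short, and a search confined to the space between them could miss the analog entirely.

Check: The order in GFP may not carry over to your adaptor. Prepare its serine, phosphoserine and analog standards in E. coli, and load them on a pair of matching gels. End one run early, taking 25 mA for 100–120 minutes as a starting point. Extend the other until serine and phosphoserine resolve. Note where the analog lies and whether it stays compact. Verify the residue in your product by tandem mass spectrometry.

Remedy: If the analog standard is well above both controls, keep the early stop and accept their overlap. Quantify the product band at that standard's height, and record incorporation as upper / (upper + lower).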